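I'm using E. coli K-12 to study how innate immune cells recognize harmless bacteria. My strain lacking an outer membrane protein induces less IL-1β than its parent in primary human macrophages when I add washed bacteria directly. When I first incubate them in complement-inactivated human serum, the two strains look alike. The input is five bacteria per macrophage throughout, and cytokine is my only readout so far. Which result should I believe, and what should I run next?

The deficit disappears after serum exposure, and even inactivated serum contains antibodies that can promote ingestion. Your macrophages might be swallowing extra mutant, offsetting weaker stimulation per bacterium. That pattern alone cannot prove it, though. Opsonization can suppress IL-1β through altered signaling, and release may not require ingestion.

Repeat all four groups together with plated inocula. Spin, allow 30 minutes for entry, and treat for an hour with gentamicin, checking that it kills both strains. Wash, lyse and plate, expressing recovered colonies as a percentage of input. Confirm by differential staining of external and internal bacteria. From companion wells, obtain later cytokine and surviving counts together.

Then test the explanation by running each group with and without cytochalasin D, verifying that entry stops. Extra mutant inside, together with reduced release under the block, supports masking. So does a deficit that returns when you adjust inocula to equalize internal numbers. If release is unaffected by a working block, drop the uptake explanation. Meanwhile, report both observations with their serum conditions.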